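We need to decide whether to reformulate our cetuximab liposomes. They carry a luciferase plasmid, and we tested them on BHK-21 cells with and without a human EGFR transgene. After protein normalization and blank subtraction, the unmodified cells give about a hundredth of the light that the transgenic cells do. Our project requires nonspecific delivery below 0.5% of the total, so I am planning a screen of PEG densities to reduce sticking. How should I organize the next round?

BHK-21 is a hamster line, so your unmodified cells may carry an EGFR that cetuximab recognizes. Its failure to bind mouse EGFR does not settle this. Delivery through the hamster receptor could be on the order of 1% of the transgenic signal, enough to make a good formulation miss your cutoff. Measure nonspecific delivery directly before changing the PEG.

Treat each line with vehicle, liposomes, or liposomes plus free cetuximab. Add the antibody an hour early and leave it in, starting near 80 µg/mL and titrating until inhibition levels off. After normalizing and subtracting each line's blank, call the unblocked signal U and the blocked signal B.

Compare 100 × B/U in the transgenic cells with your 0.5% limit. In the unmodified cells, a reproducibly positive U − B suggests that you were counting hamster EGFR delivery as sticking. Check that isotype IgG does not inhibit and that B approaches the signal from liposomes bearing an irrelevant antibody.

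The hamster evidence is thin, and liposomes may have substantial nonspecific uptake. If yours still exceed the limit, run the PEG screen with blocked wells for every formulation.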